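Living material brings its recent circumstances into an assay, however uniform the assay is. The bacterium Acinetobacter baumannii forms much more biofilm on glass when its starter culture has stood still than when it has been shaken, probably because signals between cells accumulate. Diluting both to the same density leaves the difference intact.

Likewise, fluorescence from frozen and thawed cereal leaves ranks varieties for hardiness better when the leaves are gathered in late winter than just after cold hardening, possibly because natural frosts condition their membranes. Choosing only undamaged leaves does not remove the difference.

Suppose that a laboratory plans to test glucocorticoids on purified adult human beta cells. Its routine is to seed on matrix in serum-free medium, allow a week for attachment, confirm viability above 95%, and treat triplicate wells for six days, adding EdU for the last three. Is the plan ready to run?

The routine includes a long preliminary stage, during which responsiveness could change unobserved. The attachment week corresponds to the starter culture or the season, and the viability threshold, like matched density or an unblemished leaf, offers incomplete reassurance.

Whereas the leaves improve with waiting, adult rat beta cells can lose their proliferative response to glucocorticoids by day 6 while still viable. The mechanism is unknown. If human cells do likewise, which is not established, active compounds would be rejected.

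A pilot should therefore come first. Split each preparation between day 1 and day 7 starts, with equal exposure and labelling periods and age-matched vehicle controls. A response confined to the early start would confirm a timing effect. In that case begin on day 1, renew every three days, and try reaching later endpoints by treating longer, which works in rat cells started by day 3.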